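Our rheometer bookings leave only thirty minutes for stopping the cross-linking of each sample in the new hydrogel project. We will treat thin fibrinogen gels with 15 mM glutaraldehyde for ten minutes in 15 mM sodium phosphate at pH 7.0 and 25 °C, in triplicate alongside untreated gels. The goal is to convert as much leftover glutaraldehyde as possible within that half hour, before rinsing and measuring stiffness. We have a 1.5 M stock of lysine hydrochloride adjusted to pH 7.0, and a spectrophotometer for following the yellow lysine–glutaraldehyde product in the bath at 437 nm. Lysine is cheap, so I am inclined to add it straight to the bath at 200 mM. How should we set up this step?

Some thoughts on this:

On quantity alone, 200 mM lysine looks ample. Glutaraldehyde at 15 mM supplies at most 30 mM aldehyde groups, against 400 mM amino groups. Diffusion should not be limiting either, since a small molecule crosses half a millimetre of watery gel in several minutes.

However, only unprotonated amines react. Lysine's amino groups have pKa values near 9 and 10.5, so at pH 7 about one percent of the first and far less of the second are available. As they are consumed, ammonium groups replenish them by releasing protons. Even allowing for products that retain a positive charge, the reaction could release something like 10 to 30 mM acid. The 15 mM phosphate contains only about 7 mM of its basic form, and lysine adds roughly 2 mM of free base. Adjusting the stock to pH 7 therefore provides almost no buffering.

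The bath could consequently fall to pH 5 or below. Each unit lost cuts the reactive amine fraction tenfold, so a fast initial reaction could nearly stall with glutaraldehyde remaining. That possibility deserves a pH measurement. Even at steady pH, however, would a larger dose necessarily act sooner? The stock is a hydrochloride, so 200 mM also multiplies the bath's ionic strength several times over. Simple kinetics predicts a gain from extra amine and cannot tell me whether the salt offsets it.

It took measurement to reveal a reversal: colour formation peaks at roughly 50 mM and becomes slower by 200 mM. Added salt seems responsible, though the evidence is sparse and colourless adducts escape detection. Because high doses eventually reach the same colour, only early readings reveal the difference.

My choice is 50 mM for thirty minutes, followed by a thorough rinse, with untreated gels handled alike. Verify it with a gel-free series spanning 20 to 200 mM, read every five minutes, plus a 50 mM sample containing 150 mM NaCl, and let the half-hour readings set the final dose. Track pH throughout, repeating with pH correction if it drops. I regard 50 mM as a good starting point, without expecting complete quenching.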